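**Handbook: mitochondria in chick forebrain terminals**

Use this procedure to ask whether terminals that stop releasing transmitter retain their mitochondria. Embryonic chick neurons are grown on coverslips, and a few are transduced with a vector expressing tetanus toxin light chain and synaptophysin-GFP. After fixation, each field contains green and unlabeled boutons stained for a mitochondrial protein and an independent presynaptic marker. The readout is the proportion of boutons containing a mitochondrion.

1. **Give sister coverslips a matched reporter-only vector on the same day.** This matters most. Unlabeled boutons in toxin dishes may have lost VAMP2, because cleavage needs less expression than GFP detection does. Using them understates effects at any cutoff.
2. **Score only clearly green boutons in both groups.** Both samples then share the vector's cell preferences.
3. **Choose contacts onto GFP-free cells.** This makes postsynaptic toxin less likely.
4. **Test depolarization-evoked FM loading.** Fluorescent labeling alone does not demonstrate a block.
5. **Stain spare coverslips for uncleaved VAMP2, using an antibody validated in chick.** Hidden silencing rests on qualitative evidence from one system. Select boutons with that channel off, then record the negative fractions for unlabeled (q) and green (s) boutons in toxin dishes, and for toxin-free boutons (b). Accept unverified neighbors as controls only if their silent share, about (q − b)/(s − b), is small.
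6. **Analyze coverslips, blocked by preparation.** Whole coverslips received the treatment.
7. **Keep labeling similarly sparse and compare firing.** Differences between dishes can reflect network changes as well as local ones.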